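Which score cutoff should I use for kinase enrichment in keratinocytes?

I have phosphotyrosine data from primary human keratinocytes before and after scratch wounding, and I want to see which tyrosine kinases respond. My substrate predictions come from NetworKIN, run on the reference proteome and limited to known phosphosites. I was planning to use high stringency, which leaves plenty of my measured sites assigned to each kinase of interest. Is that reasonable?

Keep the high-stringency cutoff and run your enrichment. With NetworKIN on human data, tightening makes substrate sets more distinct, which is what you need to tell kinases apart.

Strict filtering works against you when several models give their best scores to the same sites. It then discards distinguishing sites faster than shared ones. The case to watch is GPS 5.0 tyrosine kinases, where moving from a 15% to a 4% false-positive rate increases overlap and links distant relatives. Your scores come from NetworKIN, so that reason for relaxing the cutoff does not apply. The usual price of strict NetworKIN filtering is losing many phosphotyrosines, and you have already established that enough remain.

Test each kinase's set for enrichment among the changing sites, use your quantified phosphotyrosines as the background, and correct for multiple testing. Close paralogs may still have similar lists, so describe two hits together if they share about half or more of their combined sites. As with any prediction, confirm the kinases that matter most at the bench.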